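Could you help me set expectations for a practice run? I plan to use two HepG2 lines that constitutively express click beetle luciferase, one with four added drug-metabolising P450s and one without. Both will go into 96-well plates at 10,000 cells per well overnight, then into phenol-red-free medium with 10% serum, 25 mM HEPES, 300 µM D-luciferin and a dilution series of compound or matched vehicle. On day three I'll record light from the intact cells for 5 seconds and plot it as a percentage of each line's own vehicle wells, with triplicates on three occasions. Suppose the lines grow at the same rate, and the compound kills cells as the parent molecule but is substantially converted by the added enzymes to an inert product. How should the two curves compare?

Using luciferase as a viability measure assumes cells with steady reporter expression, adequate ATP and oxygen, and access to luciferin. Constitutively expressing HepG2 cells should meet those conditions. D-luciferin enters intact cells and is consumed slowly, so 300 µM should sustain the signal for three days, while dead cells lose ATP and go dark.

The compound could still dim living cells by inhibiting luciferase or reducing its expression. To overturn the comparison, that effect would have to occur below the lethal concentration or arise from the metabolite. Nothing suggests the former, and the product is stipulated to be inert. The added P450s might also affect substrate supply, but the familiar luminogenic P450 substrates are luciferin derivatives, and substantial depletion of D-luciferin itself is unlikely. Any steady brightness difference between the lines cancels against their own vehicle wells.

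With equal growth and substantial detoxification, the P450 curve should lie to the right of the control curve, with a higher IC50 and more light remaining at intermediate concentrations. Both should start near 100% and may converge at high doses as clearance is overwhelmed. The size of the shift depends on how quickly the compound is cleared relative to how quickly it kills.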